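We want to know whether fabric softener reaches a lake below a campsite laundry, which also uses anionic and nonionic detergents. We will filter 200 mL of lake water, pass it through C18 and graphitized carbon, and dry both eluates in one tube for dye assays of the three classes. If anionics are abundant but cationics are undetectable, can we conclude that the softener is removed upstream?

**Best answer:** Look at the shared tube, where substances that had been partly sorted are mixed again just before measurement. A detection reaction that works in clean solution can fail among a sample's other ingredients, making something present look absent. In DNA library preparation, the enzyme USER II cuts free adapters well but barely cuts the product in a finished ligation, probably owing to an unidentified leftover.

Your likely inhibitor is the anionic detergent. In seawater extracts, a fivefold anionic excess can erase the cationic reading, and I would suspect the same in lake water. You might credit upstream removal for softener that is sitting in your tube. Cationics can also inflate the nonionic result.

So keep the eluates separate. In seawater, C18 takes mostly anionics and carbon mostly cationics, which you should confirm with a mixed standard in your water. Redissolve each dried eluate in 4 mL of water, run all three assays on each, and add the amounts afterwards. Spike a replicate of each extract with cationic standard as well. An unmasked extract should show the full increase, and if it doesn't, report your nondetect as inconclusive.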